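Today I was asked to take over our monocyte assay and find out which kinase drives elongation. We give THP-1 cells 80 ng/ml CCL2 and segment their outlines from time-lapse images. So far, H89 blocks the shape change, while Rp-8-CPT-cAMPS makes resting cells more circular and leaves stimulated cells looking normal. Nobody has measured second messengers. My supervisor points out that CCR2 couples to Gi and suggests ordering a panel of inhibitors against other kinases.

Before ordering anything, I want to explain why the antagonist acts at rest. It competes with cAMP, so its IC50 should run near Ki × (1 + [cAMP]/Ka), Ki being the inhibition constant and Ka the cAMP needed for half-maximal activation. If CCL2 raises cAMP, the drug could be swamped just when I need it. H89, sitting in the ATP site, would carry on working.

Does Gi rule that out? It does not, since CXCL12 also uses Gi yet lifts cAMP within seconds in CEM T cells, at least partly by way of calcium. That is a different ligand and cell, and the case for competition is indirect, so I must check it here.

My priority is a weaker stimulus. I will fix the pretreatment at 200 µM for 30 minutes and run CCL2 at 80, 40, 20 and 10 ng/ml. The fourfold drop to 20 is the key comparison, as long as vehicle cells still elongate convincingly. If we ever immobilize the ligand, I will titrate afresh.

Every drug needs its own wells without CCL2, or I will confuse rounder starting cells with a smaller response. I will compute 4 × area/(π × major axis²) about five minutes in and compare the changes caused by CCL2.

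Then I need cAMP and PKA reporters, with a frame every ten seconds. If cAMP climbs, half an hour of pretreatment with 20 µM BAPTA-AM will test its reliance on calcium. Imaging with antagonist at 80 ng/ml will show whether PKA breaks through.

For independent evidence, I will unanchor type II PKA with cell-permeant Ht31, 20 µM for one hour, alongside the inactive peptide, and stimulate at full strength.

If PKA fires before the cells deform, the antagonist succeeds at low CCL2, and Ht31 concurs, I will credit PKA and present both doses. If elongation survives verified PKA suppression, I will order the panel. Anything between stays undecided.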